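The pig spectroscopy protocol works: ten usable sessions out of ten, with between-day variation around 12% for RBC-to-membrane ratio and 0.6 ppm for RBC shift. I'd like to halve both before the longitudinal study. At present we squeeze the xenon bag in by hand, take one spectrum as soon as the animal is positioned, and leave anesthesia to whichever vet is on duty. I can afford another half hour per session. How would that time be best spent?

I'd spend most of it bringing the pig to the same physiological state every time, and the rest on three spectra with metered doses. Two of the most useful changes happen before the session.

1. Agree on one written anesthetic protocol with the vets. Fix the drugs, rates, posture and time from induction to scanning. Reasonable settings are 8 mL/kg tidal volume, 5 cmH2O PEEP and 30 to 40% oxygen. Pick one oxygen value, set it at least 20 minutes before scanning and keep it. In pigs, extra oxygen appears to lower the RBC shift and raise the ratio even at full saturation, so vets choosing differently between 40% and 100% could explain much of your scatter.

2. Replace hand squeezing with a fixed delivered volume, because inflation changes the ratio. A bag in a rigid box, driven by a calibration syringe, works well. Failing that, empty a precisely filled bag from end-expiration while watching a manometer.

3. Give the first 15 minutes to stabilization. Recruit at about 30 cmH2O for 10 to 15 seconds while the vet watches blood pressure, then wait for a steady heart rate, end-tidal CO2 of 38 to 42 mmHg and temperature within half a degree of that animal's baseline.

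4. Use the next three minutes for an arterial blood gas with hemoglobin. Hemoglobin affects the ratio and can change as pigs grow. Aim to match arterial oxygen pressure between visits, since an extra 30 mmHg could lower the shift by roughly 0.3 ppm, your whole target. That slope is approximate, so check it in your own pigs before correcting with it.

5. Use the last 12 minutes for three spectra, four to five minutes apart. Analyze the same window of each breath-hold, since oxygenation changes during apnea, and average over whole heartbeats. If xenon is limited, split the dose and top up to the same volume, provided the RBC peak still fits reliably.

Try this on three or four pigs on two days each before committing. Triplicates reduce shot-to-shot noise by about 40% but do nothing for day-to-day physiology, so halving is plausible only with the standardization too. If same-day spectra scatter, work on delivery and SNR. If they trend, wait longer. If they agree but days differ, tighten the anesthesia, and schedule two baseline sessions per animal if that isn't enough.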